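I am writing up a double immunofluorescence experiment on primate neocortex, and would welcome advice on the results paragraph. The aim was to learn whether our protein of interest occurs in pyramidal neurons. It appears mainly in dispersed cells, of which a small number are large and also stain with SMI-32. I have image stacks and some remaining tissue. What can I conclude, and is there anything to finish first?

Describe them as "large SMI-32-positive neurons of undetermined type" until you have examined their shape and tried an independent principal-cell marker. Even "putatively pyramidal" goes too far. A minority of SMI-32 cells appear to be large interneurons, and they could make up your entire overlap. Their staining is genuine, so specificity controls will not flag them.

Begin by asking whether unmistakable pyramids lack your protein. Then reconstruct the double-labeled cells, distinguishing a pyramidal soma with one leading dendrite toward the pia from a soma with several equal dendrites spreading outward. Do not classify detached processes.

On remaining tissue from that area, combine your protein with neurogranin or CaMKIIα. Preserve the original staining conditions, or confirm that the large cells remain detectable after any change. GAD67 and parvalbumin can support interneuron identity, although missing GAD67 does not exclude it.

Conclude "pyramidal" if shape and marker both agree, "multipolar neurons, probably interneurons" if both oppose it, and "unresolved" otherwise. Support for this concern is narrow and qualitative, so your checks could go either way.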